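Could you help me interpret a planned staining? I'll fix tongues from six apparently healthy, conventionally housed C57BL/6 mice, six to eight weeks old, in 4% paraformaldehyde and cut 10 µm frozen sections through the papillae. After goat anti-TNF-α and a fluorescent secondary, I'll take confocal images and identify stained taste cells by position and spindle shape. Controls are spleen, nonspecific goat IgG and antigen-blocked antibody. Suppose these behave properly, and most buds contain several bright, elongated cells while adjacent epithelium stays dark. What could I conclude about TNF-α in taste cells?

The natural reading is that a subset of taste cells contains TNF-α in healthy mice. Spleen shows that the staining works, nonspecific IgG and antigen blocking argue against background binding, and the dark neighbouring epithelium shows that the signal is concentrated in buds.

Since white blood cells also make TNF-α, I would ask whether the bright cells could be infiltrating leukocytes. For that to explain your result, most buds in healthy young animals would each need several leukocytes, all shaped like taste cells, with essentially no stained ones in the adjacent epithelium. That is a poor fit. Leukocytes in uninflamed papillae lie mainly in the underlying connective tissue and surrounding epithelium, and are sparse within buds. They also tend to be small and round or irregularly branched, whereas taste cells run from the base of the bud towards the pore. Confocal imaging of 10 µm sections should distinguish these shapes and separate cells inside the bud from those beside it. An occasional misidentified cell would not account for several bright spindles in most buds.

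The straightforward interpretation therefore holds. You could conclude that TNF-α immunoreactivity is present in a subset of taste bud cells without any deliberate inflammatory challenge, and at higher levels than in the surrounding epithelium. This supports taste cells as a local source of the cytokine, with their subtype and whether they secrete it being questions for later experiments.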